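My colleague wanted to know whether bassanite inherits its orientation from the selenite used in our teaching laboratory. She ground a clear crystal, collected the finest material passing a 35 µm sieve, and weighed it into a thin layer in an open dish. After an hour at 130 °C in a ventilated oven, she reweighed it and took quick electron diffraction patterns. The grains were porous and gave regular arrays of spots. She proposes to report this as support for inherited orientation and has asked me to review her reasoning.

Her reading is sound. Trouble arises when gypsum is heated as millimetre-sized pieces, where water apparently becomes trapped, dissolves the interior and precipitates randomly oriented bassanite. She ground her crystal before it entered the oven, so water had only micrometres to travel into ventilated air. She can finish the analysis as planned.

1. Confirm conversion by dividing the percentage mass loss by 15.7. A value near one corresponds to bassanite. A loss approaching 20.9% indicates soluble anhydrite, which quickly reverts to bassanite in air.

2. Keep the remaining powder under dry nitrogen so that moisture does not alter it between sessions.

3. Disperse a little in absolute ethanol and place it on carbon-coated TEM grids. Water would dissolve the product and allow gypsum to regrow.

4. Record patterns promptly from several grains, and from several positions within each. Keep the dose low, treating roughly 3,000 electrons/Å² as a guide to what bassanite can tolerate. Each pattern covers only a small region, so agreement across a grain matters most.

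5. Index the spots as bassanite and check for beam damage. Disappearance of weak h0l spots with odd l signals insoluble anhydrite. Any rings that develop need indexing too, since they may come from CaO.

6. State the cell setting. The calcium sulfate chains in gypsum lie along [101] in I2/a or I2/c, or [100] in C2/c, and are expected to become the product's c-axis.

A porous grain that began as one crystal and still diffracts as one supports topotaxy, meaning inheritance of the parent's lattice orientation. She can report that for this powder under these heating conditions. Claiming an exact relationship between the two lattices would also require indexing the parent, but her proposed statement does not go that far.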